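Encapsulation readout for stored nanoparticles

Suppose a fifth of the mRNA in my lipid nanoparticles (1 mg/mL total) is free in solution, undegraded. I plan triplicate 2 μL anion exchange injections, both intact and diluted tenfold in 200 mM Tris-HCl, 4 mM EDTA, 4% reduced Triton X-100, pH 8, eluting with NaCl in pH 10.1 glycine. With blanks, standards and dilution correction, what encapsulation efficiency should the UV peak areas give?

Your intact injection contains 2 μg of mRNA, of which 0.4 μg is free to bind the column and elute in the salt gradient. The encapsulated RNA is shielded, and the particles carry little positive charge at pH 10.1, so they should largely pass through. The disrupted injection contains 0.2 μg, all of it accessible if lysis is complete.

One question is whether reduced Triton opens the particles as well as ordinary Triton. Hydrogenating the aromatic ring removes most of the UV absorbance but leaves very similar detergent behaviour. You will have about 36 mg/mL detergent against roughly 2 mg/mL lipid, assuming a typical formulation, which is a large excess and far above the critical micelle concentration. Even if a tenth of the total RNA went unrecovered, your result would only move from 80% to about 78%. Reaching 75% would require losing a fifth, and there is no good reason to expect that from this substitution.

The other possibility is that intact particles stick in the system and release RNA during a later detergent injection. Carrying over 1% of the encapsulated load would raise the result to about 81.5%, and larger amounts would matter more. Your blanks and standards can cover this: use the Triton diluent as the blank after intact samples, repeating it until clear, and check that the total comes back near 1 mg/mL.

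You should get about 80% encapsulation. The free mRNA peak from the intact sample should have roughly twice the raw area of the peak from the diluted, disrupted sample. After the tenfold correction, those correspond to 0.2 mg/mL free and 1.0 mg/mL total, giving 100 × (1 − 0.2/1.0) = 80%.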